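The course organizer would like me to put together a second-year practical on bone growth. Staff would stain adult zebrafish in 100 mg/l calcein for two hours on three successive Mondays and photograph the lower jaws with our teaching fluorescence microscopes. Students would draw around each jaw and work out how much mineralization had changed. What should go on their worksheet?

Calcein lights up the keratinized caps of breeding tubercles as well as jaw bone. Patches can darken overnight and stain again 7–14 days later, probably through cap shedding, so students could mistake skin changes for mineralization. Beforehand, I'll view a few stained fish from below and sideways, restaining a fortnight later if no surface discs or rows glow. If they glow, I'll measure with and without them. If that matters, I'll try a worksheet that maps tubercles in reflected light and fluorescence across all three Mondays, then measures one region always clear of them and their glow.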